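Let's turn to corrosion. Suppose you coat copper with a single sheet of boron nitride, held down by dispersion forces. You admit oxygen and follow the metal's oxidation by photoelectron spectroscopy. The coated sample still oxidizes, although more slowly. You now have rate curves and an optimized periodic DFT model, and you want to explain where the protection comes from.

Calculate the pathway twice, once with the sheet fully relaxed and once with its atoms fixed at their starting x and y but free in z. Why? You don't know where the sheet sits during reaction, and that can change a barrier by over half an electronvolt. Freezing it hides this uncertainty and stops it from lifting. Include oxygen's entry through openings in the coating, then solve a kinetic model for each series. If entry controls oxidation, even very different surface barriers may give the same rate. Believe what both models support, and give ranges elsewhere.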